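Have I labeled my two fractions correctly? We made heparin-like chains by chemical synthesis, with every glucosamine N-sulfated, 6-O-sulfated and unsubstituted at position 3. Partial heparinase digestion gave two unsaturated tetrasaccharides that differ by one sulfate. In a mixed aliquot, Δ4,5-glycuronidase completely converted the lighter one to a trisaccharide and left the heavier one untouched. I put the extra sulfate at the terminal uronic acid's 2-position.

Yes, that is the reasonable reading. The time to distrust a surviving peak is when you have 3-O-sulfated tetrasaccharides, which often escape this enzyme despite a free terminal 2-OH, probably in part because some lack a neighboring 6-O-sulfate. Your synthesis excludes 3-O-sulfation and supplies the preferred 6-O-sulfated neighbor throughout. The lighter compound also shows that the enzyme was working in that very tube. Keep the heavier fraction labeled as terminally 2-O-sulfated, which fits its extra sulfate, and record the lighter one as unsulfated at that position.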